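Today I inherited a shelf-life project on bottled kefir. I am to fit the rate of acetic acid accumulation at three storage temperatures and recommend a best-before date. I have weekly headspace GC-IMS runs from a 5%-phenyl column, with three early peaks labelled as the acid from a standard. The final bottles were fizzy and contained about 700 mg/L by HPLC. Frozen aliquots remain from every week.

My date will only be as good as those labels. Fizz suggests active yeast, and ethyl acetate together with diacetyl can pass for the acid's three peaks. HPLC proves the acid is there, but IMS may miss it at this level. I could end up fitting aroma development.

Evidence for this overlap is limited and inconsistent across labs, so I will run the acid, both aroma compounds and ethanol individually here. The deciding check is a low-yeast cultured milk containing at least as much acid as our final bottles. Failing that, I will spike an aliquot and restore its pH.

If the peaks neither appear nor grow, I will fit the rates to HPLC measurements of the frozen aliquots. Only peaks matching my aroma standards will get new, provisional names, with overlaps flagged for GC-MS.

If diacetyl and the acid coincide, future runs could use a polar column or a drift tube near 120 °C, should ours allow it. I would verify separation, including ethyl acetate, in an ethanol-rich bottle first.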